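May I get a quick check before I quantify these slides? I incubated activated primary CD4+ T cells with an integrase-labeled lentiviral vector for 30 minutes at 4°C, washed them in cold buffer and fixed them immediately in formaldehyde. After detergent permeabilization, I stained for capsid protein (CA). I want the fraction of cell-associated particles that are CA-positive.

A hasty count based on the CA channel would miss negative particles and inflate your fraction, so pick spots by integrase. Your stain itself is suitable. False negatives from CPSF6 coating arise once capsids reach the nucleus, where these T cells require both PF74 and methanol. Your cells stayed at 4°C, leaving the particles unfused at the surface, beyond CPSF6's reach. Go ahead with the existing slides. Segment in three dimensions, set the CA threshold using a control without primary antibody, and divide the positive spots by all cell-associated integrase spots.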